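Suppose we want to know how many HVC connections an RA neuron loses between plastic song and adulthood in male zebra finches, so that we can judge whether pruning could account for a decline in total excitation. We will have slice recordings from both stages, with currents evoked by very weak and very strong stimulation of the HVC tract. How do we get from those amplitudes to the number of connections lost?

Let a neuron have N inputs in the intact bird, with mean single-fiber current q. In a slice, only a fraction f can be stimulated. If the currents sum linearly, the maximal current is

M = f × N × q.

Thus M/q estimates fN, a lower bound on N. The apparent loss is the juvenile value of fN minus the adult value. Even with equal f at both ages, we recover only that fraction of the true loss. If different cuts give the groups different values of f, we could also mistake a preparation difference for pruning.

Stronger shocks cannot raise f once the response has saturated, and more cells only sharpen the estimate of fN. The slicing plane might raise it, because straight parasagittal slices may give smaller M than slices tilted by 26°. The margin is unknown, but the equation supplies a test. At one age, average N is the same whichever way we cut, so when q is similar,

mean M(tilted) / mean M(straight) ≈ f(tilted) / f(straight).

The procedure follows from this.

1. Match N by using a few birds of one age. Cut one hemisphere straight and the other glued dorsal side down on a 26° ramp, alternating side and order.
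2. Take the 300 µm slice richest in RA and HVC fibers. Stimulate about 1 mm dorsal to RA, always finding the best electrode pair in the same way.
3. Keep smoothly rising currents at −70 mV, in 50 µM picrotoxin and 4 mM each of calcium and magnesium.
4. Obtain q from consistent successes at 25–75% failures. Obtain M where more than tripling the stimulus adds nothing. Sample several cells per slice, since M varies widely.
5. Choose the plane with consistently greater M and similar q, checking the tilt's direction first if it shows no benefit.
6. Use that plane at both stages, divide each M by its own age group's mean q, and report the juvenile mean minus the adult mean as the loss of recruitable inputs.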